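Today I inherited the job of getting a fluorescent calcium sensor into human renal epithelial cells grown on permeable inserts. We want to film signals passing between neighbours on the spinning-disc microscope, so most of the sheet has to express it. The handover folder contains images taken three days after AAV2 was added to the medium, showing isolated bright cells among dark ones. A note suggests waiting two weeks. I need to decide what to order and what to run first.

Waiting would help if the dark cells were merely slow, but nothing here shows that. They form one layer, so there is no deep tissue to cross either. What nobody has varied is the capsid. In cultured human kidney epithelium I should expect AAV2 to miss most cells and AAV6 to reach most, so AAV6 goes on the order. I would not count on AAV9, whatever it does in mice.

The sensor is dim at rest, so I will first compare AAV6 and AAV2 using the same plain GFP construct. I will sacrifice one insert for a cell count, multiply by 100,000 genomes and divide by the titre per mL to get each volume in mL. Both vectors go into the upper medium, and control inserts get none. At 72 hours I will image, detach the cells and measure the green share of live singlets against those controls.

The evidence behind this choice is modest, and my polarised cultures could differ. Whichever capsid wins, I must retest it with the sensor and find the smallest dose that labels neighbours without injuring them.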